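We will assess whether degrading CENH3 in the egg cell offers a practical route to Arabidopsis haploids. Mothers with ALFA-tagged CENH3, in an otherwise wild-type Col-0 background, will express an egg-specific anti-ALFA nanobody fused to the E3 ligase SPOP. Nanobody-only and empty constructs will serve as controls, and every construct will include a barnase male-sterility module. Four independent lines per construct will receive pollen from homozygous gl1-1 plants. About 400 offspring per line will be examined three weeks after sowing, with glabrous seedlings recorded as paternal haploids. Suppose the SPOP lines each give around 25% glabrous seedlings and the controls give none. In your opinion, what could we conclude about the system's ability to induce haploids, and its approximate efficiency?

I first ask what the glabrous test relies on. It is a standard Arabidopsis marker that needs a mother with functional GL1, a homozygous recessive father and true leaves old enough to show trichomes. Col-0 mothers, gl1-1 pollen and three-week seedlings meet those conditions. Ordinary hybrids will be hairy, while plants with only the paternal genome will be glabrous.

Could a seedling lose maternal GL1 while keeping other maternal chromosomes? Disturbing CENH3 does produce aneuploids and rearrangements, so this deserves thought. However, to halve the estimate, about 50 of the 100 glabrous seedlings in each line would have to be such cases. Losing chromosome 3 alone creates a severe dosage imbalance, and deletions that happen to remove GL1 should be uncommon. Most surviving aneuploids carry extra chromosomal material and retain maternal GL1, so they would be hairy. I would expect a few misclassifications, but whole-genome elimination explains uniformly glabrous plants at this frequency far better.

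I also consider whether the tag itself, or stray seed from the pollen parent, could account for the result. Both should produce glabrous plants in the controls too, and there are none among roughly 1,600 offspring per control construct. Together with agreement across four SPOP lines, that ties induction to the targeted ligase. Any selfing that escaped barnase would give hairy plants and lower the estimate.

I would conclude that the system induces paternal haploids efficiently, at approximately 25% of the seedlings scored, or about 100 per 400. That is a rate among surviving offspring, so the yield per pollinated ovule may be lower if seeds abort. Flow cytometry on a subset would confirm ploidy and refine the figure, but I would not expect it to change the conclusion.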